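Does a sample stay as you left it? SpyCatcher and SpyTag, two protein partners that bond permanently, can apparently go on joining after being boiled in detergent, possibly because one refolds. A stored gel sample then overstates how much had coupled when it was taken.

Likewise, a surface protein on respiratory syncytial virus used as antigen flips irreversibly into another shape during a few days of refrigeration. The protein remains detectable, but its original form dwindles. The mechanisms differ, yet in both cases a supposed pause lets the earlier state drain into a later one.

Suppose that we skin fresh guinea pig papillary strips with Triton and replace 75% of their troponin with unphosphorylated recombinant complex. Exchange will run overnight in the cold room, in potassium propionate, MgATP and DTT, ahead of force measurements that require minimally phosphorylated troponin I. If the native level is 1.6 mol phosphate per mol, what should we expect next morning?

Dilution gives 0.4, but treats the night as another such pause. The cold room corresponds to storage, and the incoming troponin to the form that dwindles. Fresh rat trabeculae can end near 0.9 when dilution predicts about 0.5, probably because kinases left in the tissue phosphorylate the new protein. Suspect an excess in guinea pig too, and hence a baseline calcium sensitivity that is too low. Unlike the two changes above, this one can be reversed afterwards.

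1. Compare fresh and exchanged strips on Phos-tag blots. Phosphorylation above the dilution prediction suggests kinase activity.
2. Unless the level is already low, follow exchange with three ATP-free rigor washes, then three with 1 mM MnCl₂ and no EGTA.
3. Apply 3,000 units/mL lambda phosphatase for one hour at room temperature, aiming below 0.1 mol/mol.
4. Wash three times for ten minutes in relaxing solution, and measure at once.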